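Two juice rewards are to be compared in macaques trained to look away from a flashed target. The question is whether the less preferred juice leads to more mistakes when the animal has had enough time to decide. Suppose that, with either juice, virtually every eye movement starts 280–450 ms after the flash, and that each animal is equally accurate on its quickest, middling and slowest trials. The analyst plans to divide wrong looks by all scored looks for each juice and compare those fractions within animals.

An overall accuracy is a weighted average of the accuracies at each delay between flash and eye movement. What it means follows from how those weights fall.

1. Let t be movement onset minus flash onset. Let p(t) be the probability of a correct look at that delay, and let w(t) be the fraction of trials made there. The overall accuracy is A = Σ w(t)p(t), where the weights sum to 1.

2. Consider when p varies. In macaque tasks with a blank gap between the fixation spot and the flash, very early movements are guesses, so p is near 0.5. Around 100 ms, the flash attracts gaze and p drops below 0.5. It then rises quickly to a steady value, P.

3. Add and subtract P to obtain 1 − A = (1 − P) + Σ w(t)[P − p(t)]. The first term is the rate of mistakes made with enough time. The second is the cost of responding before accuracy has settled.

4. Notice that the second term depends on w. A reward that merely hurried an animal into the dip would raise its error rate with P unchanged. Labs differ in the time course they find, so where the relation between speed and accuracy is unknown, one plots p against t before interpreting A.

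5. Apply the facts of this case. Movements start at 280 ms or later, and accuracy is level from the quickest to the slowest with both juices. Thus p(t) = P wherever w(t) is appreciable, and the second term vanishes.

6. What remains is 1 − A = 1 − P. Moving trials around within this range cannot alter the result, whatever produces the remaining mistakes.

The ordinary error fraction is therefore exactly the quantity wanted. Compute wrong / (wrong + correct) for each animal and juice, and make the paired comparison.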